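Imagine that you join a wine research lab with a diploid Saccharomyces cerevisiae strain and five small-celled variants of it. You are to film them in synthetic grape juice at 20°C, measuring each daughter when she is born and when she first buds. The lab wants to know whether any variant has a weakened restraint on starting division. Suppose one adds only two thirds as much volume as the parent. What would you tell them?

Tell them you need to look at the clock. A cell can add less because she buds early or because she grows slowly. If growth is exponential, the log of budding volume over birth volume is specific growth rate multiplied by G1 duration.

You might expect a slow cell to wait and catch up. But take wild-type daughters, haploid or diploid, at 30°C, on carbon sources giving doubling times between 86 and 124 minutes. Those born the same size spend nearly the same average time in G1, probably because birth size largely sets the wait. The slow ones bud smaller, and on a volume score that looks just like losing a G1/S inhibitor.

Now, cool grape juice is outside those conditions, so begin by checking the parent. Film it in your juice and in a medium that brings its growth down to that of your slowest variant. Compare daughters of equal birth size. If their G1 duration moves, you must treat minutes as confounded by growth too.

Next, follow at least a hundred daughters of each strain. Don't just average their times, because small newborns wait longer and slow cultures make more of them. Here is one way that works. Find the interval of birth sizes covering eighty percent of the variant's daughters, and likewise for the parent. Slice the overlap into ten equal-width bins. In each, take the variant's median minutes minus the parent's, and then average those differences.

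Finally, examine volume gain in the same bins. Is gain down with timing unchanged? Slow growth predicts that. Is G1 shorter with normal gain? That is probably a false hit. Are both down? Now you have a suggestion of a lost inhibitor. If the parent passed its check, that is the variant you take back to the microscope for at least three hundred daughters.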